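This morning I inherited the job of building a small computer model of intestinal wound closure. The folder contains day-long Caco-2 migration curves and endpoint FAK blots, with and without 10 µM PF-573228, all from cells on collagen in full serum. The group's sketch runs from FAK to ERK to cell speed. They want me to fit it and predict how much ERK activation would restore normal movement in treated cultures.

The requested prediction assumes there is an ERK deficit to restore, and nothing in my folder measures ERK. I could fit the sketch neatly because FAK phosphorylation and speed fall together, yet have its middle variable moving the wrong way.

That is a real risk with Caco-2. This inhibitor can send phospho-ERK above baseline inside an hour and leave it about doubled a day later, even as pY397 and migration drop. Adding a constant serum input would only cushion a predicted fall. It could never produce that rise. I cannot simply hard-code an increase either, since results elsewhere are mixed and include reduced and unchanged phospho-ERK. I need our own measurements before fitting.

1. I will request lysates at one hour and 24 hours, with vehicle at both, using the migration assay's density, medium and exposure schedule.
2. I will have both kinases blotted, and use pY397 as the measure of FAK inhibition.
3. My inputs will be F(t) = [phospho/total in drug at time t]/[phospho/total in vehicle at time t]. Pilot variability will set replication, tests will be two-sided, and the model must permit ERK values above one.
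4. If ERK crosses baseline between harvests, I will ask for intermediate samples and align them with the slopes of the migration curves.
5. If it overshoots, I will ask for a concentration series plus knockdown or an unrelated inhibitor. Until then, I will represent the rise as an empirical drug effect. A phosphatase feedback loop would be a guess, and off-target action is still possible.

Only then can I address the rescue. If ERK falls, restoring it is a reasonable prediction to test. If it stays level or rises at both times, I will tell the group that we have found no overall deficit to replace, and give the model a route from drug to speed that does not require lower ERK phosphorylation.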